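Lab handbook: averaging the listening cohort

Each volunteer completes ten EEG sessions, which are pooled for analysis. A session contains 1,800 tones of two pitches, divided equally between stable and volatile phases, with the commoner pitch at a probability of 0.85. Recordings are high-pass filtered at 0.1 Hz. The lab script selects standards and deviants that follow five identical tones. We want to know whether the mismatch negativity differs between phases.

A hasty verdict that this analysis lacks trials would be wrong. Lowering the minimum to two tones matters when lightly filtered data leave only 50–60 trials per cell, enough for the mismatch but marginal for its modulation. Ten pooled sessions supply roughly 550.

1. Keep the five-tone rule, because tenfold counts cut trial-related error to about a third.
2. Confirm the counts after artefact rejection, because only retained trials add precision.
3. Test the phase difference as usual and report its confidence interval, which shows what effects remain plausible.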